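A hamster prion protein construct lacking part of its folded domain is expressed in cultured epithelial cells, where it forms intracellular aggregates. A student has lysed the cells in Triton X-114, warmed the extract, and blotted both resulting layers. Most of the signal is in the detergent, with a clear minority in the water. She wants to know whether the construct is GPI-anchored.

Calling the aqueous minority unanchored would confuse inaccessible lipid with absent lipid. Partitioning requires exposure, which aggregation probably prevents. Therefore, unfold everything in 3 M guanidine before the first separation.

Proof then requires detergent signal to fall after cleavage by the phospholipase PIPLC, which can fail even after dilution to 0.5 M guanidine. Separating at that concentration collects anchored protein in about 50 µL. Keeping only this and adding 550 µL buffer gives 0.5 M × 50/600, or about 0.04 M. Digest there and repartition. The exact tolerance is unknown, so confirm cleavage of an endogenous anchored protein.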